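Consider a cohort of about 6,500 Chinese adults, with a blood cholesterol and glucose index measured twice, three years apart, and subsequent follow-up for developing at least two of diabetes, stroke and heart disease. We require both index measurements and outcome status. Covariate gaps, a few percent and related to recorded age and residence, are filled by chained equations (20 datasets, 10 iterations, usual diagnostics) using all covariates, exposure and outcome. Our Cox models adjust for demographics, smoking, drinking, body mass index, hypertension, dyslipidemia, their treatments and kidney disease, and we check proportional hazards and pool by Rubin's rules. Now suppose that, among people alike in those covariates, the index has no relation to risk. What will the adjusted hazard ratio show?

If this analysis produced a convincing association despite clean diagnostics, one place to look would be the imputation, since convergence does not prove that the filled values are right. Poorly imputed body mass index or dyslipidemia could leave residual confounding, allowing the index to stand in for them. A material bias, however, would require substantial missingness or strong dependence on the unobserved values. Here the gaps are a few percent, depend on recorded age and residence, and are filled using both exposure and outcome. Even imperfect imputation would leave only a small fraction of the confounding uncorrected, roughly a percent or two on the hazard ratio at most. Ideally the outcome enters as the event indicator and cumulative hazard, but that refinement should matter little here.

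Another step invisible to those checks is requiring both measurements and known outcome status. Selection could create an association if retention depended jointly on the index and on unrecorded determinants of disease. Both dependencies would have to be appreciable after adjustment, and nothing described suggests that.

The index also contains glucose, which helps define diabetes. In real data this could readily produce an association, but the supposition of no relation to risk among otherwise similar people already excludes it.

The adjusted hazard ratio should therefore be close to 1, with a pooled 95% confidence interval that includes 1 in about 95% of such studies. The crude ratio may be elevated through shared links with obesity and dyslipidemia, but adjustment should remove that, and the imputation should not create a spurious association.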